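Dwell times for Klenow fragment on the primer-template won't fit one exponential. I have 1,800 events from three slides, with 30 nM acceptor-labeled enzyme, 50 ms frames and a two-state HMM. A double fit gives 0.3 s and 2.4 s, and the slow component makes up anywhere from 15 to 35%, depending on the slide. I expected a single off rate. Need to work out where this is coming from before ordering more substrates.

My best bet is two real bound states, with slide conditions shifting their weights. Klenow can hold the primer in either the polymerase or the exonuclease site, so a single off rate isn't guaranteed. But 15 to 35% is more than I'd expect from sampling about 600 events per slide, so I need to exclude artifacts first.

The quickest test uses the data I have. I'll fit unbinned dwells by maximum likelihood with shared lifetimes, separate slide amplitudes and a 100 ms minimum, then see where the long events occur.

- If the same molecules show both kinds, especially at different FRET levels, two binding modes are likely. The correct next dNTP on a nonextendable primer should shift events toward a long polymerase-site state.
- If long events cluster on certain molecules or fields, I suspect the surface or uneven DNA quality. I'll reanneal with excess of the untethered strand, use fresh PEG slides, and check sticking on a DNA-free surface under direct acceptor excitation.
- If long events contain brief donor recoveries, the HMM is merging visits. I'll refit on the donor alone and compare 10 with 30 nM enzyme, since true bound times shouldn't depend on concentration.
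- If the lifetimes lengthen at half the laser power, acceptor blinking or bleaching is cutting events short. That calls for fresh scavenger, aged Trolox and less light.

One slide with several channels covers the concentration, power and nucleotide tests without adding slide variation. I'll hold magnesium, salt and temperature fixed and compare early with late movies. Drift would suggest primer degradation, so I should confirm that the enzyme is exonuclease deficient. If it is, I can terminate my existing primer with the appropriate ddNTP.

If both components survive, I'll report both and check them by stopped flow with an unlabeled DNA trap. Only then is it worth ordering a substrate, starting with a terminally mismatched primer to favor the exonuclease site.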